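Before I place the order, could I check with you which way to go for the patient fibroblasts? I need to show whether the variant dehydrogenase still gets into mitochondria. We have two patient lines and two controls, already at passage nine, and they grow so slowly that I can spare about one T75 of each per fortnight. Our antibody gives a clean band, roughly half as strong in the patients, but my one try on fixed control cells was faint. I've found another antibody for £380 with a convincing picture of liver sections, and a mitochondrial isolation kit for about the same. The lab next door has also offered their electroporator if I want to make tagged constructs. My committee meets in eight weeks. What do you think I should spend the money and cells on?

I'd buy neither yet, and spend the cells on a small-scale fractionation with protease protection, using the antibody that already blots cleanly. Liver is rich in mitochondria, so that picture says little about faint fibroblasts, and ordinary imaging can't distinguish imported protein from protein stuck on the surface. Isolation kits often need around 20 million cells, while your T75 gives perhaps two million.

1. In the first fortnight, optimise on controls and freeze a vial of each patient line. Titrate digitonin from about 25 to 200 µg/ml in isotonic buffer for 10 minutes on ice, choosing the lowest dose that releases LDH but retains a matrix marker such as HSP60.
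2. Fractionate all four lines, keeping total, cytosol and pellet samples. Leave protease inhibitors out at this stage.
3. Split each pellet into untreated, proteinase K (about 50 µg/ml, 20 minutes on ice), and proteinase K plus 1% Triton. Stop with 2 mM PMSF, then hot sample buffer.
4. Blot equal cell equivalents. TOM20 should disappear with protease alone, whereas imported matrix protein should survive until Triton is added.
5. Repeat with the next two harvests, leaving a little time for analysis.

Compare the protected fraction with each line's own total, since the patients start with half as much. A larger precursor band would also suggest impaired import, if your enzyme has a cleaved presequence. Normal protection shows that the surviving protein gets in, but unimported protein may have been degraded, so add a few hours of MG132 to one later run if cells allow.

If the band is too weak after splitting, express wild-type and variant with C-terminal tags, which leave an N-terminal targeting signal free. Choose a small one such as myc, since fluorescent proteins can alter localisation. Do that in HEK293 or HeLa cells, because electroporation would cost too many fibroblasts. I'd start those constructs now as insurance, and put the money towards digitonin, proteinase K and any marker antibodies you can't borrow.

If you also want a picture, retry your antibody on a spare PFA-fixed control coverslip in case the epitope is masked. Replace permeabilisation with 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then 95°C for 5 minutes, and wash well. Success varies and it can extract cytosolic protein, so check that the signal disappears on knockdown, and rely on the blots for import.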